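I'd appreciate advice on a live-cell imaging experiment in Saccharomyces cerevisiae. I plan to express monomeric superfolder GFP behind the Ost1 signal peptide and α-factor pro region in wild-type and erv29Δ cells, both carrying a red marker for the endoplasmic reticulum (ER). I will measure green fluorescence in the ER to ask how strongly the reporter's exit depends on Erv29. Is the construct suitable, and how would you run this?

A quick verdict based on secretion yield would have you cut out the pro region, and you could then wrongly conclude that Erv29 hardly matters. It is true that wild-type S. cerevisiae secretes less of this GFP with your leader than with Ost1 alone, and loses a larger share to the vacuole through Vps10. That counts when the aim is to harvest protein from the medium.

You are measuring Erv29-dependent exit from the ER, and the pro region is what Erv29 recognises. Ost1 puts the reporter into the ER, while the pro region makes it the right cargo. Vps10 sorting comes after the step you care about.

I would proceed as follows.

1. Integrate one copy of the reporter at the same locus in both strains, so that gene dosage cannot masquerade as retention.
2. Restore ERV29 in the deletion strain as a rescue control, and include cells without GFP to measure background.
3. Put an Ost1-only reporter into both backgrounds. These leaders do not behave identically in every lab, and this control checks that the response in your cells depends on the pro region.
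4. Grow several independent clones to mid-log phase, and image them with identical, nonsaturating settings.
5. Outline the ER using the red marker and measure background-subtracted green intensity within it. Exclude vacuoles, since signal there represents protein that has already left the ER.
6. Average by clone, then divide the mutant value by the wild-type value for each reporter.
7. Attribute the buildup to loss of Erv29-mediated export if that ratio is above one, is larger with the pro region than without it, and falls back when ERV29 is restored.

Keep the pro region in your main reporter and go ahead with the imaging.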